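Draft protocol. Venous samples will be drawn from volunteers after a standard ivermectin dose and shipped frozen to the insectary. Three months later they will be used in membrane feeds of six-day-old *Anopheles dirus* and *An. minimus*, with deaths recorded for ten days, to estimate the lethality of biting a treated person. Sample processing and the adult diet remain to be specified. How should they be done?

Comments. Storage forces you to test something other than the original material. Any such replacement may alter a drug's effect, even when drug-free controls look normal.

These mosquitoes mostly refuse thawed whole blood, which makes plasma tempting. Yet at equal concentrations, plasma understates killing in *An. dirus* and overstates it in *An. minimus*. The reversal is unexplained and rules out a common correction. Diet can mislead just as quietly, since prolonged vitamins inflate the *An. dirus* LC50, whereas a brief course appears to aid survival with little inflation.

1. Separate and freeze plasma at collection.
2. Before feeding, add fresh, compatible red cells to a hematocrit of 0.45. Multiply plasma concentration by 0.55 to obtain meal concentration.
3. In each species, test this mixture against fresh blood at matched, partly lethal concentrations.
4. Offer 5% multivitamin syrup with 5% sucrose for 48 hours after emergence, then 10% sucrose alone.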